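A third molar that is reliably longer than a developmental model predicts is easily declared oversized. Yet the same teeth can fall below the prediction by area, which also includes width. Resampling the lengths would never reveal this.

Likewise, repeated simulations of one protein may consistently favour one force field, or model of atomic forces, although differences between proteins can outweigh that advantage. Both error bars omit whatever was never varied.

**Exercise.**

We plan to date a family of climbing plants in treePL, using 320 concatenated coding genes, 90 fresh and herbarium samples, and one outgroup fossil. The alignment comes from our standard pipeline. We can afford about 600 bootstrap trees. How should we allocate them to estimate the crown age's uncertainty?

**Solution.** The pipeline corresponds to the single tooth measure or single protein, since every replicate shares it. Spending everything there would pin down an interval that is probably much too narrow. Unlike proteins, however, pipelines aren't independent samples, so their spread gives no formal confidence interval.

Sequence processing can dominate dating uncertainty even when reads, fossil and backbone stay the same. Build six matrices by crossing two alignment methods, one codon-aware, with thresholds of 15%, 50% and 80% of genes per sample. Retain the taxa defining the crown and calibrated nodes. For each, re-estimate branch lengths, cross-validate smoothing and date 100 replicates with the calibration unchanged. Tabulate all six intervals and report the overall sensitivity range.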